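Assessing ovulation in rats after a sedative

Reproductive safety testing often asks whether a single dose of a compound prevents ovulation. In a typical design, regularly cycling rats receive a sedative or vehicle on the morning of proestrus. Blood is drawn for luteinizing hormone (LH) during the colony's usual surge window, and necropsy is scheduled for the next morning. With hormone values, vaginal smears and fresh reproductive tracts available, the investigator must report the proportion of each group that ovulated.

Counting oocytes in the ampulla alone assumes that the compound leaves timing unchanged. Oocytes pause there only temporarily, so a rat that ovulated ahead of schedule could have low LH during sampling and an empty ampulla at necropsy. She would wrongly be counted as blocked. The essential precaution is to search the rest of the oviduct before recording a zero.

1. Remove both oviducts intact, with the ovaries and a little uterus, about 16 to 17 hours after the expected LH peak. Verify that vehicle controls have swollen ampullae containing cumulus-enclosed oocytes at that hour.
2. Under a dissecting microscope, puncture each swollen ampulla in buffered saline and count its contents.
3. Wherever the ampulla is unswollen or empty, open the full length of the tube with fine needles. Record the number and location of oocytes, and note any damage.
4. Classify ampullary oocytes as approximately on time and those further along as suggesting early ovulation. Reserve "no ovulation detected by collection" for two fully searched, empty oviducts. Later ovulation remains possible.
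5. Score LH independently, for example against the mean plus three standard deviations of proestrous morning values in the same assay.
6. Cross-tabulate surge status and ovulation class, since they can disagree. Estrous smears cannot resolve disagreements, because they reflect estradiol exposure even without ovulation.

The evidence behind this precaution is limited and comes from stressed mice, so its importance in sedated rats must be established locally. Location indicates timing only indirectly and does not prove an early surge. If oocytes appear beyond the ampulla, confirm the timing by collecting earlier in another cohort. Where only ampullae were examined, negative findings support disruption of normally timed ovulation, and retained ovaries can be inspected for fresh corpora lutea.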